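Quantitative PCR can tell us whether papillomavirus DNA has broken open and joined a human chromosome. You watch for one stretch of viral DNA to become scarce relative to another. But a short target registers only breaks that interrupt it, so a virus that opened elsewhere is passed as intact.

Now consider mapping RNA cuts in Bacillus subtilis lacking the enzyme RNase J1. A common sequencing method captures only ends carrying a single phosphate. Cuts that leave a hydroxyl end show little at the true site, and appear two nucleotides along, after trimming. The chemistries differ, but each method is silent about events lacking the feature it reads.

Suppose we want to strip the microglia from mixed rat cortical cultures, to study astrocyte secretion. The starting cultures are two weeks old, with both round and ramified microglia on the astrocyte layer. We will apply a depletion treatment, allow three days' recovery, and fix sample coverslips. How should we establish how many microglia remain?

Again we intend to trust a negative, and a negative covers only the forms our test can recognise. A ramified survivor could be our break outside the target, or our hydroxyl end. Unlike that end, it may leave no displaced signal to alert us. We would declare the culture clean and credit astrocytes with microglial secretions.

So don't certify depletion with isolectin IB4. In these cultures it lights up round, activated microglia, but ramified ones can vanish into the background. Use anti-Iba1, starting at 1:800, or anti-CD11b at 1:50. Titrate on undepleted cultures until thin processes are clear, then count every nucleus in a positive cell body across at least ten random fields. Keep IB4 for counting round cells.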